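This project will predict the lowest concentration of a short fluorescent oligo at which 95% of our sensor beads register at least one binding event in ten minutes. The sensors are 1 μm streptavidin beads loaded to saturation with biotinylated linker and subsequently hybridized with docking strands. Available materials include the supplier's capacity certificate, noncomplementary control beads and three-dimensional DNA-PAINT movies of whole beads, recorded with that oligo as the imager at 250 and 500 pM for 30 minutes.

Binding events arise only at docking strands that an imager can reach. On beads made this way, those may number 100 to 1,000, against a nominal 300,000. Using the certificate could therefore make the predicted detection limit a thousandfold too optimistic. Packing estimates and bulk assays do not measure accessibility either. Because evidence for this shortfall comes from one bead product, we will count sites on our own beads.

1. We will confirm that the movies cover whole beads, using HILO illumination, astigmatism and 100 ms frames. If spots overlap, we will record again with less imager.
2. We will calculate expected events per site as n = k_on × c × t. The assumed origami on-rate of 10⁶ M⁻¹ s⁻¹ gives 0.45 and 0.9.
3. We will locate beads by autofluorescence, isolate their localization clouds with DBSCAN, exclude misshapen clouds and report the fraction indistinguishable from background.
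4. We will merge localizations in consecutive frames into events, splitting groups separated by more than the mean lateral uncertainty. Simultaneous events rule out whole-bead dark-time analysis.
5. We will simulate beads over a range of site numbers N, using binding rate k_on × c and the imager's off-rate. Inverting the relation between N and event count E gives each bead's N, corrected for unvisited and revisited sites. E/n provides a rough check.
6. We will require stable counts across half movies and both concentrations, with far fewer events on control beads.
7. We will average 1 − exp(−k_on × c × N × 600 s) over the beads, allowing for those at background, and solve for the concentration giving 0.95, if that is attainable.

Counts will be reported as a distribution of origami-equivalent accessible sites. Our checks cannot reveal a slower true on-rate, so steps 5 and 7 must use the same value. Densities above about 2,000 sites per μm² will be flagged as beyond the demonstrated range.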